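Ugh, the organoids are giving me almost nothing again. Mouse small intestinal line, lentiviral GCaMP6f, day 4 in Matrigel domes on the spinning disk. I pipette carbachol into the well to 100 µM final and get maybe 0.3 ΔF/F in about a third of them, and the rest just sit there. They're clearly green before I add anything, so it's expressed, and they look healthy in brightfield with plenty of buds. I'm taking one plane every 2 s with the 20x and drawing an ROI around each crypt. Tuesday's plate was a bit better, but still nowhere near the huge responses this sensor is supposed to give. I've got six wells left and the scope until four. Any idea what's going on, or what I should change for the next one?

I'd suspect delivery first. Carbachol pipetted into the well seeps slowly through Matrigel, giving staggered responses that a whole-crypt ROI averages away. Before using another well, redraw cell-sized ROIs on an existing movie and subtract background. You may already have much bigger responses.

For the next well, choose organoids near the dome's edge, record a minute of baseline, then gently add an equal volume of warm 200 µM carbachol, freshly diluted, so it mixes properly. Image for five minutes, at one frame per second if bleaching allows, and watch for focus shifts. Finish with 10 µM ionomycin and about 5 mM calcium, allowing several minutes.

If carbachol now works, repeat that for the rest. If only ionomycin works, the sensor is fine, so try 100 µM ATP in the second well to see whether the weakness is specific to carbachol.

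If ionomycin barely works either, question that green baseline, since resting GCaMP6f should be dim. Green in the lumen is probably autofluorescent debris, and expression may be patchy or silenced. Bright cytoplasm suggests high resting calcium, so try lower laser power after 20 minutes in fresh, warm, buffered medium.

Save two wells until something works. If nothing does, passage those into thin layers of Matrigel for better access, and reselect or sort if expression looks patchy.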